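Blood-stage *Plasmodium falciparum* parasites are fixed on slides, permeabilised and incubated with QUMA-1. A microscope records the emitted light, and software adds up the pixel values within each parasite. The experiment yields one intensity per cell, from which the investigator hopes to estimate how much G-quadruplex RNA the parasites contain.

Pixels collect light regardless of its source, so intensity is I = R + D + N + B, summing RNA-bound dye, DNA-bound dye, nonspecific staining and background.

Reading I − B as RNA requires D to be negligible, as in human cells. In these parasites, limited evidence indicates that nuclear D is substantial, so I − B overstates R.

Parallel, stage-matched digestions separate the terms. RNase removes R, giving R ≈ I(buffer) − I(RNase). Likewise, D ≈ I(buffer) − I(DNase), provided DAPI confirms digestion. Only the RNase-sensitive, DNase-resistant component qualifies as candidate RNA quadruplexes.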